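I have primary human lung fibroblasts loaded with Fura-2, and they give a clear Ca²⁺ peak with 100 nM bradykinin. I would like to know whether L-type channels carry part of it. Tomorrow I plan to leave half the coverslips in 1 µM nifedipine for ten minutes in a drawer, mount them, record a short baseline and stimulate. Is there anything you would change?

A smaller peak could be wrongly credited to channel block, because nifedipine itself can raise fibroblast Ca²⁺, lifting the baseline or depleting stores. Evidence for this is limited, so check your cells.

First apply 50 mM KCl, replacing equimolar NaCl, then bradykinin. If only bradykinin works, L-type involvement is unlikely. If both work, image fresh coverslips for two drug-free minutes and throughout five to ten minutes of nifedipine, with matched vehicle runs. Add bradykinin only if the trace stays flat. If it rises, use a structurally unrelated blocker, also tested alone.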